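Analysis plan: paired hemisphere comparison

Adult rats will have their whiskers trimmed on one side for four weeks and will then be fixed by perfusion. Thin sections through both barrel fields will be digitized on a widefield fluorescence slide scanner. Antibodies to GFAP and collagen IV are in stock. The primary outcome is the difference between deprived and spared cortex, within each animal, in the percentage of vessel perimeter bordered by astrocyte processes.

The conventional choice would be to detect vessel profiles by collagen IV. We will avoid this because heavily GFAP-wrapped rat vessels often lack that staining, even in healthy tissue after retrieval. Losing them lowers the estimate, and pairing hemispheres need not cancel the loss.

Profiles will instead be defined solely by an endothelial marker, accepted once pilot sections show uninterrupted labeling inside dense GFAP and undiminished GFAP signal. Each hemisphere's score will be 100 × perimeter within a preset distance of GFAP / total perimeter. Since evidence for the dropout is qualitative, we will also report scores restricted to collagen-positive profiles.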